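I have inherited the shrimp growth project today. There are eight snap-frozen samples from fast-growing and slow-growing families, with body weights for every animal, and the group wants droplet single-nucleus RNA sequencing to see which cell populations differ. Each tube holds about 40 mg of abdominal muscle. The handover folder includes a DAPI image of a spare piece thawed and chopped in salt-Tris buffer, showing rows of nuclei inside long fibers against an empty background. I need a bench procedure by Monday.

Single-nucleus profiles come from nuclei that have left their cells and entered droplets one at a time, so something has to release them. In frozen shrimp hepatopancreas, thawing in buffer does that job, and adding Tween-20 can ruin the exposed nuclei. If these tubes held that organ, I would drop the detergent and disrupt for only about two minutes.

But I have muscle, and the image shows that its nuclei stay inside the fibers after thawing and chopping. Detergent still has work to do. I will use ordinary Tween-salt-Tris extraction.

My stock is 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. For lysis buffer, I will mix 2 mL of it with 120 µL of 1% Tween-20, 20 µL of 2% BSA and 1.86 mL nuclease-free water, giving 0.03% Tween. My wash is half-strength stock with 40 U/mL RNase inhibitor.

1. I will drop the frozen piece into 1 mL of lysis buffer on ice.
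2. I will mince with spring scissors for five to ten minutes, then pipette gently.
3. I will run the suspension through a 40 µm strainer and then a 20 µm strainer to catch fiber fragments.
4. I will rinse the well and strainers with 1 mL of lysis buffer and dilute with 3 mL of wash.
5. I will pellet the nuclei at 500 g for five minutes at 4°C.
6. I will resuspend them in a small volume of wash, count them and adjust to the loading concentration.

As with any new preparation, a spare piece goes first, and I will stain the result. I want separate nuclei with unbroken edges and few fragments. If many remain in fibers, I will mince for the full ten minutes, and if they bleb, I will ease off. Then all eight samples get the same treatment.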